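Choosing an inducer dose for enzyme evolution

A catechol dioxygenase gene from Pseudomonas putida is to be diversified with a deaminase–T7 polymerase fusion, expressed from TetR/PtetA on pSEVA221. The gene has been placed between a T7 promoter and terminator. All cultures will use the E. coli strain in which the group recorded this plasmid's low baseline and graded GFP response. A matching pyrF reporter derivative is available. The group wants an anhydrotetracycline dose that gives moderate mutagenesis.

An ordinary titration is appropriate. Tet control becomes doubtful when a cassette characterised in E. coli is transferred into P. putida, where it can be almost fully on without inducer. That behaviour varies among designs and laboratories, so anyone making the transfer should check their own construct with GFP. Here, only the target gene comes from Pseudomonas. The cassette, backbone and host are the combination already shown to regulate, and the existing curve is a sound guide.

Begin by choosing several concentrations along the rising part of that curve, together with zero and a saturating dose. Grow independent cultures of the reporter strain at each concentration, starting at the same density and inducing for the same time. Include empty-vector and polymerase-only controls in the same repair background, so that the effect of deamination can be distinguished from that of T7 transcription.

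Next, wash out the inducer and give all cultures the same recovery period in medium containing uracil. Plate suitable dilutions on uracil alone and on uracil plus 5-fluoroorotic acid. Correct both counts for dilution, then divide the resistant count by the total count to obtain the mutant frequency. Plate on rifampicin as well for a rough indication of mutation elsewhere in the genome.

Plot both frequencies against dose, and choose the lowest concentration that provides enough target mutants with acceptable growth and off-target activity. The untreated culture can be read in the usual way, as the low basal activity of a repressed promoter.

Finally, apply that dose to the strain carrying the dioxygenase gene. Sequence the target and the region beyond the terminator in a sample of clones. Use unselected clones to estimate the average mutation load, because selection for loss of function excludes unmutated cells. The regulator needs no redesign for this experiment.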